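A yeast biologist who sees cargo reach peroxisomes naturally assumes that transport is healthy. Yet the carrier, Pex7, is so plentiful that a faulty system still delivers, and the fault shows when carrier is made scarce. An outcome with room to spare conceals damage.

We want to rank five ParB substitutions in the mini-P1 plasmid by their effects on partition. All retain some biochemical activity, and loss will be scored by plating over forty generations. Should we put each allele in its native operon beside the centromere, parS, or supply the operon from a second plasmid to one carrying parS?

The native layout scores only final success, which may survive a large fall in activity.

| Yeast | Plasmid |
|---|---|
| Faulty transport | Weakened ParB |
| Cargo delivered | Plasmid inherited |
| Native carrier level | Genes beside parS |

Damaged alleles could therefore tie with wild type. In mini-F they can, even with a constitutive promoter, while separate supply exposes hundreds-fold increases in loss. The mechanism is unknown, so don't copy the yeast remedy of depletion.

Take the second route, treating amplification in P1 as a suspicion to check. Supply the whole operon from a compatible low-copy vector to a parS plasmid without partition or killing genes. Adjust expression until wild type fully stabilizes it, include empty vector, and select only for the supplier. Then measure the alleles natively too, and see whether separation widens the gaps.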